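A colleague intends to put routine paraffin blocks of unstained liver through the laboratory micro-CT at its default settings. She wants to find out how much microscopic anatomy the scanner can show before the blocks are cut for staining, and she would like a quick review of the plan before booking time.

A quick scan would wrongly suggest that only coarse anatomy is within reach. On visual inspection, fixed liver that is freeze-dried shows sinusoids and some nuclei, and it still stains well afterward. Optimized paraffin can also resolve nuclei, and labs' results are mixed. She should therefore check a narrow core against a stained section, using a long scan, drift correction and phase retrieval. If that suffices, she should keep wax. Otherwise, she should freeze-dry a fixed piece and scan it dry, measuring its shrinkage, since a tentative estimate leaves only 30% of the volume.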